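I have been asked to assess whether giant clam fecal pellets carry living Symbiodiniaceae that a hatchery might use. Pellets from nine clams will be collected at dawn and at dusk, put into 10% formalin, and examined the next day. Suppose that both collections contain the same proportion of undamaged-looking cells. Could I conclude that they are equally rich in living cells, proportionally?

I would be accepting a proxy because the specimens are killed before inspection. Yet a treatment can wreck most of a system and leave one readable feature. I remember that a detergent used to strip proteins from RNA spares the exon junction complex, which is fastened around it.

Formalin might likewise spare a difference in dye uptake, though I can't borrow that explanation. Appearance probably exaggerates viability, and could do so unequally at dawn and dusk. Equal intactness could therefore hide a real difference.

The useful fact, thinly documented, is that these symbionts reportedly stay golden-brown in trypan blue if they entered 10% formalin alive, and turn blue if they were already dead. I'll fix healthy and heat-killed cells alongside the pellets and confirm that they separate. Then I'll stain everything at 0.16% for five minutes and compare brown/(brown + blue) between the two collections within each clam.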